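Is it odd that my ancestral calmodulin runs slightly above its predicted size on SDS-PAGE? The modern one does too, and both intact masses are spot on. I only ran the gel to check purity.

No, that isn't odd. Calmodulin is well known for migrating anomalously on SDS-PAGE, and although it is about 17 kDa, it often appears nearer 20. It is very acidic and doesn't bind SDS quite as the marker proteins do. With the modern protein behaving the same way and both intact masses correct, you have nothing to fix.

Its position also depends on calcium, which it can bind even in SDS, running faster with calcium and slower without. If you ever see a doublet or smear, add about 5 mM EGTA to the sample before suspecting a contaminant. Running that alongside a sample with 1 to 2 mM calcium chloride, with an empty lane between them, is also a cheap way to check that your ancestor binds calcium.

If the lane is otherwise clean, carry on with your experiments.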